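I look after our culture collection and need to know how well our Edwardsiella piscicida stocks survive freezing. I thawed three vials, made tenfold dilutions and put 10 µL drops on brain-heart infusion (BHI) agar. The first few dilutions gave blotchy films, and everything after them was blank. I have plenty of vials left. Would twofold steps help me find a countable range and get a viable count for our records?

The telling detail is the jump from blotchy growth straight to nothing. A tenfold dilution of a crowded drop should still leave colonies, so isolated cells may be failing to grow. Finer dilutions would not fix that.

The related E. ictaluri can form patches on ordinary BHI agar, and catalase restores separate colonies. The likely cause is peroxide in autoclaved or light-exposed medium, which crowded cells can clear together. That observation comes from one strain and the mechanism is untested, so check whether it applies to your species.

1. Autoclave BHI agar and cool it to 45–50 °C to protect the enzyme. Pour a few plain plates.
2. Add freshly dissolved, filter-sterilized bovine liver catalase to the remainder at **100 U/mL**. Divide 100,000 by the powder's activity in U/mg to get milligrams per litre.
3. Swirl gently, pour at once, and refrigerate the plates in darkness.
4. Spot one dilution series on both agars. Incubate at 30 °C, inspect the next day and at 48 hours, and settle on a time when counts have stopped rising.
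5. Look for separate colonies that decline about tenfold per step. If catalase restores them, use it in every counting plate. If both agars give equal, well-separated counts, you can leave it out.
6. If the supplemented plates remain blotchy, confirm that the enzyme bubbles in hydrogen peroxide and pour a new batch.
7. Count at least three independently grown stocks, scoring only distinct colonies. CFU/mL is the mean count per drop multiplied by the dilution factor and divided by 0.01 mL.

To calculate survival, divide the count after thawing by a count made before freezing on the same agar recipe. If you ever adopt a selective medium, measure its recovery against nonselective catalase agar, since plain BHI may be missing cells too.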